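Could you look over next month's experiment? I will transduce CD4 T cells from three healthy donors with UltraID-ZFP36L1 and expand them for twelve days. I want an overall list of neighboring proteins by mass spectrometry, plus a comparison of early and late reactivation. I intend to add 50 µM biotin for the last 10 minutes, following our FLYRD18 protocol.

Change the biotin step, because that pulse won't give clear labeling in expanded donor T cells. Why they differ is still an open question.

Check fusion expression, and set up UltraID-GFP and no-added-biotin cultures with matching solvent and stimulation. For early versus late, give separate cultures windows of 2 to 3 hours. Start those at 500 µM, though that dose isn't optimized, and expect usable data with bait and control profiles only slightly apart. For your overall list, use 500 µM for 16 hours at 37°C.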